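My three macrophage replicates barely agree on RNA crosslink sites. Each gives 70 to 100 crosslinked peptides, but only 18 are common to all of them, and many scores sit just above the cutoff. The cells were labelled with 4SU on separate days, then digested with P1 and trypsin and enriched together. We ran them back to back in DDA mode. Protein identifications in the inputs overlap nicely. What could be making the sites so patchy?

Most likely you're sampling near the detection limit. DDA picks weak precursors inconsistently, and borderline scores flip across the cutoff. Abundant input peptides suffer much less.

Extract chromatograms for about 20 replicate-specific crosslinks across all runs, using 5 to 10 ppm. If the peaks appear everywhere, rescore and match between runs. Also compare by peptide sequence, since different adducts and uncertain localisation split one site into several.

If the spectra lack convincing RNA-shifted fragments, suspect false positives and apply 1% FDR to crosslinks separately. If one replicate is weaker throughout, check its 4SU incorporation and standardise cell density, activation state and UV dose.

Next time, inject more, allow 120 to 200 ms MS2 fills, and include a no-UV control. For sites you must measure in every replicate, use PRM.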